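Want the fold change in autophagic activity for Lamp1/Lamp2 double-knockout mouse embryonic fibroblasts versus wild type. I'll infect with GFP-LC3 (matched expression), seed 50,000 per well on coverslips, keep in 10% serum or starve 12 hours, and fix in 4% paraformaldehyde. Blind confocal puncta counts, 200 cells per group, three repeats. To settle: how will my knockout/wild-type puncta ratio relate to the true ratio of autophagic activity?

Picture the misleading outcome: the knockout has more puncta in all three repeats, and you report increased autophagy. Matched expression, blinding and a good starvation response in wild type would all look fine. None checks the conversion from puncta number to activity. The number present is roughly the formation rate multiplied by how long each punctum stays visible, so your ratio measures activity only if that lifetime is equal in both genotypes.

Here it is unlikely to be equal. Losing both LAMPs impairs the late maturation of autophagic vacuoles, including their encounters with lysosomes, where GFP is normally quenched and degraded. A complete block isn't needed to mislead you: doubling the lifetime doubles the count with no change in throughput. That is as large as the effect you might hope to measure, and 12 hours of starvation gives a backlog ample time to build. Dividing by fed counts won't reliably remove it, because clearance can become more limiting under starvation.

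Expect your knockout/wild-type puncta ratio to overestimate the true activity ratio, probably exceeding one even if actual degradation is unchanged or reduced. The counts alone cannot supply a correction factor. Instead, treat each genotype, fed and starved, with or without saturating bafilomycin A1 for the final two hours or so, and compare the drug-induced increases in LC3-II or puncta. Tandem mCherry-GFP-LC3 would help show delayed maturation, and a long-lived protein degradation assay would give an independent fold change. Report the present measurement as autophagic structure abundance.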